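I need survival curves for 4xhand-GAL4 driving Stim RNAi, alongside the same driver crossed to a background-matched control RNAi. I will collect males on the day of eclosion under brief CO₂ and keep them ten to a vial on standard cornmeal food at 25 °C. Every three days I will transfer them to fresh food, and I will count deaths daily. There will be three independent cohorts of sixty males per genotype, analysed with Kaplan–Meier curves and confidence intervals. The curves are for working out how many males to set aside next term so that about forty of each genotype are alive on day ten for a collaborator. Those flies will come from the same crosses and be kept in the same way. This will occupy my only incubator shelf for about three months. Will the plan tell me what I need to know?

The number I need for each genotype is the fraction of collected males still alive on day ten. Dividing forty by that fraction tells me roughly how many to set aside. Knocking down Stim in the heart could cause substantial early mortality, so I do need to measure it, and I cannot borrow the control's figure.

Would my estimate carry over to next term? Anesthesia just after eclosion, sticky food or an off-target effect of either RNAi could all affect survival. Those would matter if I were attributing deaths to Stim, but the collaborator's flies will have the same parents' genotypes and the same handling, so any such losses belong in my estimate. Deaths before eclosion could make males slower to collect, but would not alter a fraction counted from eclosion onward.

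With 180 males per genotype, the 95% interval would be about seven percentage points either way if half survive, and about four or five if nine in ten survive. Shared vials and differences between cohorts will widen that somewhat, which is a good reason to keep all three cohorts. It is still precise enough for planning. If survival were 60%, for example, 67 males would yield forty on average, and about eighty would give a sensible margin.

What do the remaining weeks add? A Kaplan–Meier estimate at day ten depends only on what has happened up to day ten. Later deaths change neither that estimate nor its confidence interval. Following every fly to the end would give me median and maximum lifespans, which nobody has requested, at the price of daily counts and my only shelf for most of three months.

The plan will answer my question, but I am sure it will have done so long before it ends. I will keep the crosses, handling and three cohorts as designed, and stop each cohort on day ten. Then I will calculate next term's numbers from the lower confidence limit for each genotype and free the shelf.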